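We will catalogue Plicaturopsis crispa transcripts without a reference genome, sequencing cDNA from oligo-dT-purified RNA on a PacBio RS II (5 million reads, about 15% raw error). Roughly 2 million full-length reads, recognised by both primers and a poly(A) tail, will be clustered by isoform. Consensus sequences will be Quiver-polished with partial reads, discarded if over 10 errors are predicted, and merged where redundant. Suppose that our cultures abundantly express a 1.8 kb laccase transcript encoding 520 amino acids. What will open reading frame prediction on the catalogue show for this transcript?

My first worry is the 15% raw error, mostly insertions and deletions, because one surviving indel would shift the reading frame. A single pass over 1.8 kb carries about 270 errors, and a filter allowing ten does not guarantee an intact frame. But these errors are largely random. If the laccase makes up even 0.1% of full-length reads, I have roughly 2,000 copies, plus partial reads, when several dozen usually give an excellent consensus. A long homopolymer could retain an error, but that is more likely in a minor, poorly supported cluster than in the main one.

Could the preparation alter the molecule itself? Oligo-dT can prime at internal A-rich stretches, and reverse transcriptase can stop early, producing truncated cDNAs that still carry both primers. However, long A runs are uncommon in coding sequence, and 1.8 kb is comfortably copied and sequenced. Polymerase mistakes are scattered among many independent templates and get outvoted.

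I therefore expect a complete open reading frame of about 1,560 nucleotides, encoding the 520-residue laccase with its signal peptide and copper-binding motifs, flanked by roughly 240 untranslated nucleotides in total. A few truncated or alternatively spliced entries may accompany it, but the best-supported consensus should be intact.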